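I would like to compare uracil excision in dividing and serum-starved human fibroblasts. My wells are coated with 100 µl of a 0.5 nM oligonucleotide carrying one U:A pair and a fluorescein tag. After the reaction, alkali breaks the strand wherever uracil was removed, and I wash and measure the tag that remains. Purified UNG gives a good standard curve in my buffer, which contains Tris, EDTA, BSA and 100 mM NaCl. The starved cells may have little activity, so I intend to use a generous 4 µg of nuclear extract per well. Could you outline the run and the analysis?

Change the buffer first: add herring sperm DNA to 1 µg/ml in every sample and standard. Your wells hold very little DNA, and nuclear extract brings many DNA-binding proteins that probably cover it when they have nowhere else to bind. Without competitor, expect weak excision that falls further above roughly 0.5 µg of extract per well. At 4 µg, both cultures could look inactive beside a perfect UNG curve. BSA and moderate salt cannot be trusted to prevent this.

1. Begin with that competitor concentration, which suits your coating and salt. If you change either, titrate competitor at your highest extract load and take the lowest concentration that maximizes cleavage without shifting the standards.

2. Check that the substrate is accessible. Incubate wells with extract in the new buffer, then add excess purified UNG before the alkali. They should be cleaved as fully as wells given UNG alone. Less cleavage suggests that some substrate is still covered.

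3. Fit the standards to y = A·exp(−Bx) + C, where y is retained signal and x is enzyme activity. Convert sample readings with x = −ln[(y − C)/A]/B. Dilute and repeat samples that read near the plateau, C.

4. Assay both extracts at 0.5, 1, 2 and 4 µg, and compare them where calculated activity is proportional to protein. If activity per microgram declines with load, return to step 2. If the starved cells are low but proportional, consider U:G substrate for both cultures, since it is processed about five times faster.

5. Include lesion-free wells, which should stay intact, and wells with uracil glycosylase inhibitor, which should remove most activity if UNG dominates.

The 0.5 µg threshold rests on limited evidence, and the responsible proteins are unidentified. Running one dilution series with and without competitor will show how your fibroblasts behave.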